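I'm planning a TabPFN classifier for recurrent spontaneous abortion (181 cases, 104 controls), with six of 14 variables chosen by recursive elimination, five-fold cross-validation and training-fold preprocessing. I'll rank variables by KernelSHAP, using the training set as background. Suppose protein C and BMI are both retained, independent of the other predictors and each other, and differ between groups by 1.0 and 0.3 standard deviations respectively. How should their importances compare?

Let's sketch what the classifier should learn. For roughly normal, independent predictors with similar spread in each group, the log-odds slope per standard deviation is about the standardised group difference. That gives us 1.0 for protein C and 0.3 for BMI. Mean absolute SHAP reflects that slope times the typical distance from the background, so units drop out, and independence means neither variable borrows credit from another.

Could the ordering be an accident of sampling? With 181 cases and 104 controls, each standardised difference has a standard error of roughly 0.12 to 0.13. The gap of 0.7 is then about four times its own standard error, and still about three and a half within a training fold. Closely matched variables may swap places, but these two should rarely do so.

We should also look at the background, which is about 64% cases and so differs from the general population. That sets the baseline prediction and affects the attribution sizes, and we cannot assume it cancels exactly. Here it widens protein C's overall spread by roughly 11% and BMI's by 1%, which slightly reinforces the ordering.

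We should expect protein C to rank clearly above BMI, with roughly three to four times its mean absolute SHAP value. The order is much firmer than the ratio, because BMI's small effect is imprecisely estimated and TabPFN's probability output is nonlinear.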